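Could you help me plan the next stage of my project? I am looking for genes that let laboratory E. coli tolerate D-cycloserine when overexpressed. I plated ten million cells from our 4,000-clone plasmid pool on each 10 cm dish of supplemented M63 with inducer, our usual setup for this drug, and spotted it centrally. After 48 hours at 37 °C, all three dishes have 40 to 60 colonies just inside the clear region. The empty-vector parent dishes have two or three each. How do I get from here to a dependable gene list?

You can score these plates today. Two-day readings mislead when the drug is a sulfonamide, because resistant cells can remain partly inhibited and take about a week to become visible. An unfamiliar drug or medium also deserves a week of observation. You are using D-cycloserine in an established setup and already have plenty of colonies above background, so the ordinary schedule applies.

1. Photograph all the dishes, including the controls, and record the counts and the 48-hour endpoint. The few colonies on your parent dishes indicate the background to expect from spontaneous mutation or fading inhibition.

2. Check your coverage. Expected cells per clone under selection equal (cells plated / number of clones) × (selective band area / plate area). Taking roughly 200 mm² for the band inside the zone edge, you have 2,500 × (200 / 7,850), or about 60 cells per clone. That is ample if the pool is reasonably even.

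3. Pick up to about 48 well-separated colonies per dish, avoiding the lawn, and sequence to identify each plasmid insert.

4. Call a gene only when at least two separate colonies carry it. A single appearance could be a clone that happened to acquire an unrelated mutation.

5. Mix each candidate, preferably from the original library stock, 1:500 with the empty-vector parent. Repeat the assay with the same medium, inducer and 48-hour incubation, keeping parent-only dishes alongside.

6. Test four colonies from inside each zone. If three or four are your candidate, you have strong confirmation, since it began as such a small fraction of the mixture.

Report the confirmed genes together with the medium, induction conditions and scoring time. Very small effects can escape this assay, so a gene's absence from the list does not prove that it has no influence.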